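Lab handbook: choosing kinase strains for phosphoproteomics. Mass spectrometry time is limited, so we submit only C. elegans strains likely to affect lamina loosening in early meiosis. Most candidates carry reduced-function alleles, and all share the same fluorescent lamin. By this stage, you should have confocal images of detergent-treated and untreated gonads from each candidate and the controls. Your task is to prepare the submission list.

1. Score untreated gonads before rejecting any strain, because a weakened kinase may support normal extraction without normal lamin redistribution.
2. Measure mean intensities in single equatorial sections, which keep the compartments separate. Record (rim − background)/(interior − background) for each nucleus.
3. Divide each gonad's transition-zone average by its mitotic average to isolate the meiotic change. Expect wild type below 1.
4. Compare these per-gonad scores directly with wild type, since no validated cutoff exists.
5. Submit strains that shift toward 1 as well as those resisting detergent, because either finding suggests impaired loosening.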